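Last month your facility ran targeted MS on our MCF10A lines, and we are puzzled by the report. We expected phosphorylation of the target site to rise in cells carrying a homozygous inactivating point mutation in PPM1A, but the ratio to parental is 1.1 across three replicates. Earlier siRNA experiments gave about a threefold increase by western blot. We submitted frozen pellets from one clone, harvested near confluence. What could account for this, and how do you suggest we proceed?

Our best guess is that the clone has adapted to permanent loss of PPM1A activity, whereas siRNA captured the acute response. Culture conditions are a close second. We would consider these explanations in order:

1. The clone may compensate through PPM1B or reduced kinase activity, or simply be atypical. Three replicates of one clone cannot separate genotype from clonal variation, so test two more independent clones or a freshly edited pool.

2. The site may have received little kinase input at harvest. MCF10A signalling falls with confluence and spent medium, leaving little for a phosphatase to oppose. Match the density, feeding and stimulation used for siRNA. Slow harvesting can also erase differences, so rinse cold and lyse directly on the plate.

3. The assays may be measuring different things. The antibody could recognise a neighbouring site or related protein, or total target abundance could have changed. We should review site localisation, signal above background and normalisation to unmodified peptides from the same protein.

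4. The siRNA effect may be off-target, or the mutant may retain function. Rescue with siRNA-resistant PPM1A tests the former. Resequencing the clone and assaying the mutant's activity address the latter. Use the phosphorylated target protein for that assay, since inactivity on pNPP or a phosphopeptide may not carry over to the native substrate.

The quickest way forward is one western blot of parental and mutant cells, each with control or PPM1A siRNA, under your original conditions. Probe for the phosphosite, total target, PPM1A and PPM1B.

If the mutant is already high with control siRNA, suspect harvest conditions or the MS measurement. If it stays at baseline while knockdown raises the parental signal, adaptation is likely, and PPM1B knockdown is the next test. If siRNA raises both, suspect an off-target effect or remaining function in the mutant protein. Blotting any leftover material from the submitted pellets would also directly check agreement with MS.

For repeat MS, please send three independent cultures per condition, including parental knockdown as a positive control. Lyse in 8 M urea with phosphatase inhibitors, without heating, and keep part of each lysate for blotting.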